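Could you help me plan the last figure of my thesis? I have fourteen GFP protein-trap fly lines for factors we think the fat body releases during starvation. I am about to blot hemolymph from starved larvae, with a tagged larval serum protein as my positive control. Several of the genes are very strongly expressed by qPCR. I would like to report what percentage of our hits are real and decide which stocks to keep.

Order more controls before you start. Larval serum protein is so plentiful that its band says little about your factors. Tags can block secretion or be cleaved off, and faint bands vanish into background, so you could miss half or more of your real hits.

Get five or more similar protein traps in proven hemolymph proteins, covering your candidates' sizes, abundances and processing. Starve, bleed and blot everything alike, including untagged and intracellular GFP larvae. Count a line only if its correctly sized band repeats, is absent from the untagged lane and exceeds leakage.

Divide the known proteins you see by all those tested. That is your sensitivity, and the remainder is your miss rate. Give a Wilson interval, which will be wide. Then report your confirmations beside fourteen times the sensitivity. At 50%, even a perfect list would give about seven. Far fewer would suggest false hits or an overly easy panel.

Keep the blank stocks, including the strong expressers. Evidence on whether mRNA predicts detection is sparse, so compare your detected and undetected lines' qPCR values with a Mann–Whitney test.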